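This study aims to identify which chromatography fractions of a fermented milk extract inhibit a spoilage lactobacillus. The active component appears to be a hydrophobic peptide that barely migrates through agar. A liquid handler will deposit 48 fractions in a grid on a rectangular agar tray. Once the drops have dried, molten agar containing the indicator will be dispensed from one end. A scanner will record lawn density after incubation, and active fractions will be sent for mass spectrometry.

Fractions will not be selected from density at their grid coordinates alone. The advancing agar may carry surface peptide across the tray, so an inactive fraction can lie beneath real inhibition that originated elsewhere.

1. We will record deposit positions, the dispensing point, and the flow direction, and avoid swirling.
2. Whole images will be reviewed without a circularity filter. Clearing at deposits, attached trails, and separate islands will be logged individually.
3. Fractions overlapped by a trail or island will be labeled unresolved. Islands will never be assigned to the closest coordinate.
4. Selection will require repeated inhibition, of any shape, with the fraction alone on a plate and a separate solvent-only plate unaffected. If a source cannot be traced, every fraction on the tray will be retested.
5. Potency will be compared using 5 µl drops of serial dilutions on previously solidified indicator agar, with a solvent control.

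Evidence for this transport is limited, and no safe grid spacing is known. We will therefore fill a duplicate tray from the opposite end and check whether the trails reverse.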